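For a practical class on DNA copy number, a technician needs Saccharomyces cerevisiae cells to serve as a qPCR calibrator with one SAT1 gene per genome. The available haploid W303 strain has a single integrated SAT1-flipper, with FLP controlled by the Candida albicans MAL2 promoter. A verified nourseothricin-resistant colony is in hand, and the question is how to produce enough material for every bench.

Measured copy number equals the fraction of genomes retaining SAT1. Because this promoter leaks on glucose, unselected growth can push that fraction below one, so selection is necessary. However, the strain grows poorly in nourseothricin broth, possibly because excision keeps generating sensitive cells, although this is unproven. Selective agar does support growth.

It follows that the calibrator should be patched on YPD plates with 10 or 75 µg/mL nourseothricin, grown for one to two days at 28–30 °C, and scraped off. Check retention by plating equal volumes and dividing selective by nonselective colony counts.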